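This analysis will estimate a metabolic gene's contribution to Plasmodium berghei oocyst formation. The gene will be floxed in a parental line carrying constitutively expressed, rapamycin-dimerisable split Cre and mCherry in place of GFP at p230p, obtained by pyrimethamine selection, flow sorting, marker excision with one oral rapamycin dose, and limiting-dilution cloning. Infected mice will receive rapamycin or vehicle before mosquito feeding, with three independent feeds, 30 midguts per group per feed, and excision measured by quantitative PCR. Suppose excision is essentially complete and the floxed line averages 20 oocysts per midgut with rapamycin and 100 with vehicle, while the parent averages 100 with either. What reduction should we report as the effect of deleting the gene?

The effect of deletion will be read from the floxed line with rapamycin against the same line with vehicle. Constant expression of split Cre might carry a fitness cost, but to distort this comparison, that cost would have to differ between the two arms. Both carry the same cassette, so any burden from expressing it is shared. The parent gives 100 oocysts with either treatment, indicating that neither rapamycin nor activated Cre measurably lowers the count. The vehicle-treated floxed line also matches the parent, so the inserted loxP sites have no evident cost. With excision essentially complete, no correction for intact parasites is needed.

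We will calculate the rapamycin-to-vehicle ratio within each feed and base the confidence interval on the three feeds as the independent replicates. The stated means give a ratio of 20/100, or 0.20. We will therefore report that deleting the gene reduces oocyst numbers by 80%, a fivefold fall from 100 to 20 per midgut.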